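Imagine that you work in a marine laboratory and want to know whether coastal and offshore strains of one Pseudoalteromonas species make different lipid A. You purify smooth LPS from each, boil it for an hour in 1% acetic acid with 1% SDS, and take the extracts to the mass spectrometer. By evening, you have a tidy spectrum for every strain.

Those peaks come from molecules the acid freed, while uncut LPS goes almost unseen. One strain may resist, needing perhaps fourfold acid, SDS and time, and we cannot yet predict which. So check that each strain's ladder disappears from a silver-stained gel after treatment. If it survives, try both reagents at 2%, then 4%, sampling hourly through four hours of boiling. Take the gentlest treatment that works, since excess damages lipid A. Finally, confirm that spectrum using independently prepared LPS boiled in 1 M acetic acid for 1.5 to 4 hours.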